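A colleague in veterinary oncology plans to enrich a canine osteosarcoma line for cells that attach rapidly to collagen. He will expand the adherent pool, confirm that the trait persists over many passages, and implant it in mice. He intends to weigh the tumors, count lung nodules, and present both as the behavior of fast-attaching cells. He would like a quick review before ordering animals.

A selected pool can hold its trait in culture while nearly all its tumors grow from leftover cells genetically resembling the parent. Invasion-selected MDA-MB-231 breast cancer cells behave this way, and his canine pool might too. Weights and nodule counts would not reveal it. He needs a marker separating enriched from parental-like cells, such as DNA content if their ploidy differs. I recommend proceeding once he adds measurements of both populations in the injected batch, each tumor and each nodule he interprets, with credit going only to those he recovers.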